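A result can pass every internal check and still depend on a choice that those checks never altered.

In computational chemistry, calculated magnetic shielding classifies rings in excited molecules as aromatic or antiaromatic. A popular method leans too far towards antiaromatic, for unknown reasons, even when its spin diagnostic looks fine.

In marine ecology, feeding habits are predicted by matching plankton RNA against reference sequences. Changing the reference collection can reverse a prediction, probably because each captures different transcripts. Resampling within one collection misses this.

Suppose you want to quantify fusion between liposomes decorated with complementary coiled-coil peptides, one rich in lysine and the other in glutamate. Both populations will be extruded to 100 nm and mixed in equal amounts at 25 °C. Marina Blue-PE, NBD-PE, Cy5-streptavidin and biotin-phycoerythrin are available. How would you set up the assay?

Two unlike partners must be labelled differently, and whichever allocation you pick will escape scrutiny if every replicate uses it.

| Role | Chemistry | Ecology | Liposomes |
|---|---|---|---|
| Fixed choice | Method | Database | Probe allocation |
| Reassurance | Spin diagnostic | Resampling | Replicates |
| Vulnerable claim | Ring type | Diet | Fusion extent |

You might thus overrate or underrate the peptides. That is only a suspicion here, and its direction is unknown.

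With neuronal SNARE proteins stimulated by synaptotagmin-1 C2AB, however, both lipid and content signals can depend strongly on allocation, so test yours. Prepare each peptide population twice, once with 1.5 mol% of each dye plus Cy5-streptavidin and once with biotin-phycoerythrin. Match size, lipid and peptide density, and run both complementary pairings with 5 µM external streptavidin. Report each separately, and calibrate them as fusion only if they agree across preparations.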